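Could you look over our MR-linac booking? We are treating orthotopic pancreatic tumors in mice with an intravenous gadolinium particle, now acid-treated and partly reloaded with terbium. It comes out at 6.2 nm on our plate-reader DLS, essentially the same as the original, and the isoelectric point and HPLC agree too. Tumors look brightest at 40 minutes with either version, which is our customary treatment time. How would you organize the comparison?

Kidney filtration changes so sharply around 6–8 nm that particles indistinguishable on your assays may leave the blood hours apart. Both tumors can be brightest at 40 minutes while one formulation still fills the bowel's vessels. I would hold the booking and proceed this way.

1. Look for a 1–2 nm shift using side-by-side Taylor dispersion with ICP-MS. Fit overlapping Gaussians to exclude fragments. Calculate D = r²t/(24σ²) from capillary radius, mean elution time and temporal variance, then diameter kT/(3πηD) from thermal energy and viscosity.

2. Regardless, dose both formulations as for therapy. Collect at least three mice each at 40 minutes, 1, 4 and 24 hours and seven days.

3. Measure gadolinium and terbium in blood, tumor, bowel, pancreas, kidney, liver and spleen. MRI only supplements this, since your exchange altered gadolinium per particle.

4. Most importantly, book each treatment for when blood and neighboring organs have dropped but tumor metal remains plentiful. If those times differ, add common-time arms.

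Experience with this effect is narrow, so trust your curves over any borrowed interval.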